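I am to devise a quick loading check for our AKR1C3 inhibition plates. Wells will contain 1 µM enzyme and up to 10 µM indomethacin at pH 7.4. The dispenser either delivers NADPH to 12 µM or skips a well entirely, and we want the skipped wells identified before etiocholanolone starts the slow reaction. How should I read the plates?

The obvious worry is that the enzyme will use up the cofactor, but it won't have its substrate yet.

More interesting is that a drug sits alongside the fluorescent molecule I would naturally measure, and anything that changes a reporter's brightness can masquerade as a change in amount. Indomethacin does dim NADPH. In an IC50 assay of this slow reaction, blanks can fade faster than samples, giving negative rates that no recalibration fixes. That job needs stopped reactions and product measurement by GC-MS.

But that failure comes from subtracting one tiny slope from another, and I need no slopes. Each well holds a full dose or nothing. Somewhat dimmed NADPH still glows, whereas a skipped well gives only background, so the classification stays the same.

I'll take one ordinary fluorescence reading, exciting at 340 nm and collecting near 460 nm, and flag the wells at background.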